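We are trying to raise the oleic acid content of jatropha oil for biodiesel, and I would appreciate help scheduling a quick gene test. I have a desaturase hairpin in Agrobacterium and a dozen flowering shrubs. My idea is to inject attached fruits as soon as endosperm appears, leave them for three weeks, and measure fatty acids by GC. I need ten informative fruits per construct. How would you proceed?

Find out which seed ages survive injection before committing your shrubs. In castor, seeds injected before or just as oil begins accumulating almost all abort within three weeks. The workable stage is peak oil synthesis, about 40 days after pollination, and even then half or more are lost. That guidance has a narrow basis, and jatropha needs its own calendar.

1. Tag flowers at pollination and dissect spare fruits to locate rapid oil filling.
2. Inject batches shortly before, during and after that stage. Start with an optical density of 0.2, make a second hole to relieve pressure, and adjust the volume to the seed.
3. Follow them for all three weeks, since early counts make survival look better than it is.
4. Choose the youngest age that leaves enough expressing seeds. Later injection leaves less oil to influence.
5. Divide ten by the product of the surviving fraction and the fraction of survivors expressing. If both were one half, you would inject 40 fruits per construct.
6. Compare oleic acid and abortion with empty-vector fruits injected at the same age.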